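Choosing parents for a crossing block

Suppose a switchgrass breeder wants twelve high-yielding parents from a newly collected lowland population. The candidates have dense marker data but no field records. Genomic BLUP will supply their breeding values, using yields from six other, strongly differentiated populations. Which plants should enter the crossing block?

The choice depends on ranking plants within an unfamiliar population, so make the intercept the model's only fixed effect. Fitting population as fixed typically costs around 0.05 in predictive correlation. Fixed principal components usually matter little, but occasionally cost 0.4. Random validation folds miss this damage because every tested population also contributes training plants.

Since findings vary among laboratories, compare all three specifications locally, omitting whole populations and scoring within each. Unless structure terms consistently improve accuracy, cross the twelve plants that the intercept-only model ranks highest.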